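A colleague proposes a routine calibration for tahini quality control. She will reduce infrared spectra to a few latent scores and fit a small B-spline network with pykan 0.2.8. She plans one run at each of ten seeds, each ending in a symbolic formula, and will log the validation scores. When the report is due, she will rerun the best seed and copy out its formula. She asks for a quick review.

The detail that matters is the final rerun, which assumes that a seed can bring back a formula. On tahini spectra it brings back the network's score, but conversion at that same seed can produce an excellent formula once and a useless one next time. She could print an equation that never earned the logged score.

Her script should store every formula the moment it is made. She should also keep the ten seeds and run three of them, including the one she reports, about six times apiece. With one run per seed, she cannot separate the effect of the seed from variation between reruns. The report needs both spreads and the number of failures.

Beside each validation R², she should record fidelity to the network. With formula predictions e and network predictions n, this is 1 − Σ(e − n)²/Σ(n − mean(n))². She can discard anything below 0.5, while still judging the survivors on accuracy.

I would approve the plan with those changes. She should choose on validation accuracy and fidelity, evaluate that stored formula on the test set, and copy it into the report directly from its file.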